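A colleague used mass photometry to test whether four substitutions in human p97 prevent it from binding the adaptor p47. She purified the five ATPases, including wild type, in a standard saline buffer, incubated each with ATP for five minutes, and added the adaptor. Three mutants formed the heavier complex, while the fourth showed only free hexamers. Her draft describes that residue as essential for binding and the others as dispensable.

These conclusions are premature. The nucleotide present during purification can create or conceal an AAA-ATPase mutant's apparent defect, and her short ATP incubation need not reset it. She should divide all five cell pellets before lysis and purify each with and without 1 mM ADP throughout, keeping everything else constant. She should then remeasure at equal final ADP against the corresponding wild type and report both results. A complex in either condition shows that the mutant can bind. Evidence for this effect is confined to one enzyme, so a p97 pilot comes first.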